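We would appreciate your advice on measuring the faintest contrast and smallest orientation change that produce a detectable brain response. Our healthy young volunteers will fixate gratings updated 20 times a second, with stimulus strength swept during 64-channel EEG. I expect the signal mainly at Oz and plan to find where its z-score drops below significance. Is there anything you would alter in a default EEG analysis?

I would alter the reference. Defaults usually use the average of the entire scalp, which in this experiment leaves you with smaller z-scores and thresholds that repeat less closely within a session.

Once bad channels are repaired, average O1, O2, Oz, POz and Iz, and subtract that trace from each channel. Having Oz in the reference scales its signal and noise equally, so its z-score does not suffer. Score electrodes individually, because these five will now sum to zero. Use this reference for both thresholds from the outset.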